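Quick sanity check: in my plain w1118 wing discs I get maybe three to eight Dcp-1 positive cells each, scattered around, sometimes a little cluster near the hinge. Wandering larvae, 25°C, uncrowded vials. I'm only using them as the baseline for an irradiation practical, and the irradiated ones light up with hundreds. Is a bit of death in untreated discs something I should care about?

No, that's normal. Healthy third instar wing discs have a few scattered dying cells, and small clusters near the hinge are common. Three to eight against hundreds is an excellent baseline, so go ahead with the practical.

Have the students image both groups at the same settings, chosen on an irradiated disc, and tell them to expect a few positives in the controls. Those cells are handy evidence that the stain worked. Because apoptotic cells fragment and sink basally, they should focus through the whole disc, and scoring the Dcp-1 positive fraction of disc area will be easier than counting cells.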